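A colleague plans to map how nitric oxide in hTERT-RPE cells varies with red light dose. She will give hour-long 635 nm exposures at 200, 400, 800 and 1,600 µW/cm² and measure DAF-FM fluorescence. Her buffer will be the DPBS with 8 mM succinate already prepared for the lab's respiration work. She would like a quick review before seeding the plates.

The buffer is the thing to change. At 800 µW/cm², light lowers the signal in succinate by roughly a fifth an hour after exposure. The same exposure raises it with pyruvate and leaves it unchanged without substrate. Succinate also cuts the unlit baseline to about a sixth of that with pyruvate. Electron entry into the respiratory chain might explain this, but so might cell health or dye behavior, so a downward curve need not mean less NO.

She should use 8 mM sodium pyruvate and first run it beside succinate and plain DPBS on one plate. Each buffer needs exposed wells, foil-covered wells and cell-free wells with free DAF-FM. She should read immediately and an hour later, judging raw differences against the covered scatter.

Is pyruvate certain to give a rise throughout her range? No. It does at 2.88 J/cm², but her other doses have to be measured. She should build the curve in pyruvate with covered controls at every intensity, and confirm with another assay before calling the signal NO.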